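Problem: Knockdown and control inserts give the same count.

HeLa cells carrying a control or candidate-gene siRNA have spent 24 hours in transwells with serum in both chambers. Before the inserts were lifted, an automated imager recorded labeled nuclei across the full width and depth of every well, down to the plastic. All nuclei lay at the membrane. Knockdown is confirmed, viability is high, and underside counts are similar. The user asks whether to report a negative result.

Equal underside counts can mislead when cells cross and then fall into the lower compartment. This happens especially in runs of a day or longer with serum on top, or when a treatment loosens attachment. In those cases, cells on the floor and in the medium must be included.

Here, the scans already covered both places in every well, and all the nuclei were at the membrane. There is no detached population to add, so the standard readout is adequate.

Proceed with the ordinary analysis. Confirm that the groups received equal cell numbers and that nuclei on the upper face were excluded. Use the whole-underside count from each scan, or multiply the mean count per field by membrane area over field area. Average replicate inserts within each independent experiment, and compare the groups across experiments.

Report that no change in crossing was detected at 24 hours under these conditions. Include the estimated difference and its confidence interval, so readers can see how large an effect remains possible.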